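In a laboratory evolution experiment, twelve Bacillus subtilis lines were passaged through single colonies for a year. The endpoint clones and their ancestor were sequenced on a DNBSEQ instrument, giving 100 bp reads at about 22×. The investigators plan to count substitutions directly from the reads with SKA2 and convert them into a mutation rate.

Each genomic k-mer is sampled a roughly Poisson number of times, with a mean below the nominal depth. For k=31, that mean is at most 22 × 70/100, or about 15, and quality filtering reduces it further. A substitution registers only if both ancestor and descendant clear the count threshold. The default of 5 can thus depress the rate, and may hide most substitutions in a joint alignment. Measure the actual distribution with `ska cov`, set `ska build --min-count` at the trough between errors and real sequence, probably near 3, and compare rates across neighbouring cutoffs.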